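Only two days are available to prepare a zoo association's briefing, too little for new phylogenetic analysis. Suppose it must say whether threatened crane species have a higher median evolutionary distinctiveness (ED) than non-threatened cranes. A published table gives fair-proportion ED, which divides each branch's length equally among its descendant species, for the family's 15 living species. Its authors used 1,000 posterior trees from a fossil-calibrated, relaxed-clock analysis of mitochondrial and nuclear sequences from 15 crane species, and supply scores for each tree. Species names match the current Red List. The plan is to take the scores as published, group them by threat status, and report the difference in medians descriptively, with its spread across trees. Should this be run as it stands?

If threatened cranes really are more distinctive, their median ED should exceed that of the other cranes across most of the posterior trees. The issue for review is whether borrowed scores could produce that pattern when no such difference exists.

Missing relatives would be the likeliest cause, because fair-proportion ED rises when a species has fewer relatives with which to share branches. Here, however, the table covers all 15 living species, and the analysis used sequences from 15. There is therefore no omitted crane inflating its relatives' scores, and no need for placement by taxonomy alone. The matching names also remove the concern that scores and Red List categories could be joined incorrectly.

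A subtler concern is that a crane-only tree omits the deeper branches connecting the family to other birds, so its scores will be lower than those from a tree of all birds. But cranes form a clade, and each of those branches contributes the same amount to every crane. Adding a constant to all 15 scores shifts both medians equally. This would matter for a ratio or a comparison with other birds, but it cancels exactly in the proposed difference.

Dating and topology come next. An error in the overall timescale would stretch or shrink the difference without changing its sign. Uncertainty in relative branch lengths or relationships could reorder species, which matters for medians of such small groups. Yet the scores are supplied for each tree, so the planned spread carries that uncertainty through, conditional on the published model. If it straddles zero, the briefing can report that the direction is unresolved.

Finally, the small number of species and their shared ancestry would complicate a claim that distinctiveness predicts extinction risk in general. The briefing only describes living cranes, and these 15 are the entire population of interest, so it needs neither a significance test nor a phylogenetic correction.

None of these concerns undermines the comparison or calls for new phylogenetic work. The analysis should be run as it stands.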